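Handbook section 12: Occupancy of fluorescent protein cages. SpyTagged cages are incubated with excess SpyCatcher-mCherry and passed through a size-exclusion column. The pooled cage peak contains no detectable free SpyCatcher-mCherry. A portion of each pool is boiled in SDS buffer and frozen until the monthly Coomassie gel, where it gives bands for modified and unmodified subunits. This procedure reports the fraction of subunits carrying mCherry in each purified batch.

Stored gel samples can overstate coupling when unreacted SpyCatcher and SpyTag remain together, because boiling may not permanently stop them from joining. Here the column removes free SpyCatcher before denaturation. The empty tags have nothing left to react with, so the monthly gel is suitable.

1. Thaw the samples, warm them and mix well, because SDS comes out of solution in the cold.
2. Run the batches together with a marker and unmodified cage, so that both subunit bands can be identified.
3. Stain and image without saturation, because intensity must be proportional to the amount of protein.
4. Subtract the background and measure the conjugate band, C, and the unmodified subunit band, U, in the same lane. Using one lane cancels differences in loading.
5. Calculate occupancy as (C/Mc)/(C/Mc + U/Mu), where Mc and Mu are the corresponding molecular masses. The division is needed because the heavier conjugate binds more dye per molecule.
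6. Record the result as the occupancy of the purified batch, since that is the material that was sampled.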